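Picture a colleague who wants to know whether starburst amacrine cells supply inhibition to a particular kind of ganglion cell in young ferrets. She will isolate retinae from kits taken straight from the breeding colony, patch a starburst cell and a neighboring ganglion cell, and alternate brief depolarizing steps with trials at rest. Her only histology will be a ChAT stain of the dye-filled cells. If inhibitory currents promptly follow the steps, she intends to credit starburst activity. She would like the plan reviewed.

The plan is sound, and that result would support her reading.

Crediting an effect to starburst cells goes wrong in young ferrets when the cells have been killed with the VAChT-directed immunotoxin. That treatment depletes horizontal cells in central retina as severely as the intended population, even though the antibody stains selectively and most ganglion cells survive. Such experiments call for counts through all the layers, and their phenotypes belong to the treatment as a whole.

Her animals come straight from the colony, and her manipulation is a voltage step delivered through a pipette. There is no conjugate for another cell to take up, and no loss of the starburst population from which other deaths could follow. The same circuitry is present on stimulated and resting trials, seconds apart.

She can proceed in the ordinary way.

1. Keep the isolated retina in warm, oxygenated recording solution, and choose a starburst cell and a ganglion cell close enough for their dendrites to overlap.
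2. Establish whole-cell recordings with dye in both pipettes. Hold the ganglion cell near the reversal potential for excitation so that inhibitory currents stand out.
3. Interleave the depolarizing steps and resting trials, leaving time for the synapse to recover.
4. Average each trial type, then measure the amplitude and latency of the evoked current.
5. Fix the tissue and stain for ChAT, as planned, to identify the filled presynaptic cell.
6. Summarize the responses by pair and by animal, including how many tested pairs were connected.

The ChAT stain answers the one anatomical question this design raises, namely which cell she stimulated. She should run the experiment as written and report currents locked to the steps as inhibition evoked by starburst activation.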